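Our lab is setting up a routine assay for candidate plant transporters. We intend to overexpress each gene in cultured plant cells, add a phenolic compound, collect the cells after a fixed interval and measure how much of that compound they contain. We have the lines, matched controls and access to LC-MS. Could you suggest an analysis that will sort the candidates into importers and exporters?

Base every assignment on the phenolic plus its conjugates, measured in the medium as well as the cells. Plant cells often store most of a fed phenolic as glycosides. An exporter can shrink that reserve yet leave more free compound inside, so your proposed readout could put it among the importers.

Begin by profiling control cells with and without substrate, looking for gains of 162.053 Da per hexose and allowing for several isomers. If metabolism is negligible, measuring the parent in both fractions will do.

Otherwise, run lines at equal density with identical induction, filter, and freeze both fractions immediately. Extract the cells in acidified methanol, and calibrate conjugates with a glycoside standard. Express the summed forms as moles in cells (C) and medium (M). Verify that recovery, (C + M)/dose, is similar between lines, then compare C/(C + M). Candidates that lower this fraction and enrich the medium are likely exporters, and those doing the reverse are likely importers.

How often the parent alone gives the wrong direction is unknown, so tabulate both readouts and see where yours disagree.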